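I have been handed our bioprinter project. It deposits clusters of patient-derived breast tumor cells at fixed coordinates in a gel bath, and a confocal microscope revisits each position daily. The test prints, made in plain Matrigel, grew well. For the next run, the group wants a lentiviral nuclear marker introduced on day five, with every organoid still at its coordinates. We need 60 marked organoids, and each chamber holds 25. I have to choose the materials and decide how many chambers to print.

Labeling after gelation depends on whether vector can reach the cells, and that depends on the bath. Set Matrigel admits almost none, so copying the test prints would leave me with dark arrays. Mixing it 1:1 with packed 0.5 wt% alginate microgels largely removes that barrier. I would not have guessed this from the tight mesh quoted for bulk alginate, but that figure does not predict delivery through the mixture.

I will combine slurry and Matrigel at 4 °C, print near the surface at one depth, and set the bath at 37 °C for 5–10 minutes. On day five, the vector goes into the overlying medium.

I can provisionally expect 80–90% of organoids to be positive. That gives 60 / (25 × 0.8) = 3 chambers, with no margin.

The evidence covers only one organoid type and one reporter, so I will first pilot dose and exposure alongside plain Matrigel, suspension-transduced and vector-free controls. A few days later, I will count positive organoids and marked nuclei within each, then revise the chamber count.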